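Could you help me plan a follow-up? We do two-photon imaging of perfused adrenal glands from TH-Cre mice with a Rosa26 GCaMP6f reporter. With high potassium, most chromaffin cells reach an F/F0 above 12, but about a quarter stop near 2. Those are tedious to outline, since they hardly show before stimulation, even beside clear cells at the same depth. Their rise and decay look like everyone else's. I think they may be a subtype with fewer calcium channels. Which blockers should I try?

The telling detail is that your small responders hardly show at rest yet keep normal kinetics. That points first to weak GCaMP expression. TH-Cre can label chromaffin cells very unevenly, Rosa26 notwithstanding, and the faintest can yield about a seventh of the usual ratio. High resting calcium would instead make them bright.

F/F0 removes expression differences only when indicator supplies nearly all the baseline. With resting indicator signal G, autofluorescence A and true fold change R, you would measure 1 + (R − 1) × G/(G + A).

Hold off on blockers. First, plot existing peaks against background-subtracted baseline at matched depth, power and gain. Divide cells by brightness and tabulate counts, amplitudes, rise times and half-widths separately. Next, stain sections for GFP and tyrosine hydroxylase, and image reporter-negative glands to estimate A. These checks matter because the pattern rests on limited culture data and its mechanism is unconfirmed.

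Pursue channels if differences persist among equally bright cells. For more homogeneous labeling, pilot Sox10-Cre in several mice, taking care to distinguish chromaffin cells from the glia it also labels.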